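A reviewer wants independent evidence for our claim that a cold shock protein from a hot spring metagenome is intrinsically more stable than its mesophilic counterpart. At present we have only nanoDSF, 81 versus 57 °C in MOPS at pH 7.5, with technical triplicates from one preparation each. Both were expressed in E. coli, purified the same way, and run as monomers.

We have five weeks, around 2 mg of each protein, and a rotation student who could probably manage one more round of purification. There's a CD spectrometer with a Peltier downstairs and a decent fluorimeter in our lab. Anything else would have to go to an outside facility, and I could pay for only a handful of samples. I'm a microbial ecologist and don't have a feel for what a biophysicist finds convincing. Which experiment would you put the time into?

I'd do equilibrium chemical denaturation on your fluorimeter. It gives an unfolding free energy, which is independent evidence of stability.

1. Have the student purify both again, checking A260/A280 because bound nucleic acid can stabilise these proteins. Aim for about 0.6, using a high salt wash if needed.
2. Stray metal can also stabilise proteins, though it probably won't explain 24 °C. Melt both with and without Chelex treatment of protein and buffer, at matched pH. If either melts lower, confirm with 1 mM EDTA and use treated samples throughout.
3. Equilibrate 2 to 5 µM protein in about 24 guanidinium chloride concentrations from 0 to 6 M, and read tryptophan fluorescence at 25 °C.
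4. Confirm refolding on dilution, fit a two-state model, and report free energies, midpoints and m-values for both preparations.

Budget about 0.5 mg per curve in a small cuvette. Add CD melts if time allows, or if the fluorescence change is poor, using phosphate because MOPS absorbs in the far UV.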